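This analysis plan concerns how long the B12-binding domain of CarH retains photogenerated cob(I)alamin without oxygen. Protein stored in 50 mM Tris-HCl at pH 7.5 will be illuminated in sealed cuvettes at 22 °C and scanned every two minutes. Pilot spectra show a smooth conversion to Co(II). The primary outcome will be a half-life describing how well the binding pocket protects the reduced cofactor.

Most people would first average replicate fits in the storage buffer. That would understate the protection, because CarH-bound Co(I) decays faster in Tris than in phosphate, however well the replicates agree. We will therefore exchange the protein thoroughly into phosphate and run Tris alongside, matching pH, ionic strength, temperature, degassing and illumination. We will fit exponential decays at 388 nm and report ln(2)/k for each buffer before attributing anything to the pocket or trace oxygen. No correction factor is established, and even the phosphate half-life will count as a lower bound.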